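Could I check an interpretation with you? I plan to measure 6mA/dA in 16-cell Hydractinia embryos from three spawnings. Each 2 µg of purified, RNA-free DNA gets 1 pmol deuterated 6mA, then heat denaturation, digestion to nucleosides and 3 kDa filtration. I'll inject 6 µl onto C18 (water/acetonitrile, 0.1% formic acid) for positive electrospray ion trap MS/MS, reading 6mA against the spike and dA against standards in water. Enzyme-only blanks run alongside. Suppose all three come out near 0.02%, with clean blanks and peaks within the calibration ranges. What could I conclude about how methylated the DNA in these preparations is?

I'll start with the amounts. Two micrograms of DNA is roughly 6 nmol of nucleotides, including about 2 nmol of dA. At 0.02%, that gives around 0.4 pmol of 6mA against 1 pmol of spike, which is a comfortable ratio. The spike corrects for filtration losses and ionization effects on 6mA, and the clean blanks exclude a meaningful contribution from the enzymes.

The denominator lacks that protection, so I wonder whether the digest could suppress dA ionization relative to standards in water and inflate the ratio. To turn a true 0.002% into 0.02%, it would have to remove 90% of the dA signal. Salts and glycerol mostly elute near the solvent front, the filter removes the enzymes, and C18 normally separates dA reasonably well from the other major nucleosides. I would expect a bias of perhaps tens of percent, including any dA lost during filtration, which leaves the order of magnitude intact.

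Could dA saturate the spray or the trap? Assuming a digest of 50 to 100 µl, each injection contains roughly 120 to 240 pmol, enough to make that worth considering. But the standards experience the same self-saturation, and the peaks lie within the calibration range, so a curve that fits properly accounts for it. There is also a free check: the measured dA should correspond to about 2 nmol per digest. A large shortfall would reveal suppression or loss.

I would conclude that the DNA in these preparations contains about 200 6mA per million dA, or roughly one per 5,000 adenines, consistently across spawnings. Labelled dA or standard addition would tighten that figure but is unlikely to overturn it. It is an average over all the DNA present, so assigning it specifically to the embryos' nuclear genome, as opposed to mitochondrial or microbial DNA, would need separate evidence.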